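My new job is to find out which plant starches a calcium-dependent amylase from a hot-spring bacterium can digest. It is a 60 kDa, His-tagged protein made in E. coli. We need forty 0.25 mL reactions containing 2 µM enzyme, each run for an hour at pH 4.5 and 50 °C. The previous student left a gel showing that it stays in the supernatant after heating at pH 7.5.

That gel answers a question about pH 7.5, and my reactions are three units lower. Heat-enriched protein can largely precipitate on acidification, which would make digestible starches seem resistant. The warning rests on a single reductase, so my amylase may escape it, but I cannot assume so.

I need 2 µM × 10 mL × 60 kDa / 1000 = 1.2 mg, plus some for checks. That is little enough for a quick nickel purification without heating. I will bind clarified lysate, wash at neutral pH and elute at pH 7.4. EDTA would remove the calcium, so I will use about 240 mM imidazole and desalt into dilute neutral buffer containing calcium. The stock stays neutral until I mix each reaction, and I will measure the mixture's pH.

First I will keep a 2 µM sample without starch at pH 4.5 and 50 °C for an hour, centrifuge it, and examine both fractions by SDS-PAGE. A parallel tube must digest soluble starch. If a heated sample passes both tests too, I can use that shortcut for later batches.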